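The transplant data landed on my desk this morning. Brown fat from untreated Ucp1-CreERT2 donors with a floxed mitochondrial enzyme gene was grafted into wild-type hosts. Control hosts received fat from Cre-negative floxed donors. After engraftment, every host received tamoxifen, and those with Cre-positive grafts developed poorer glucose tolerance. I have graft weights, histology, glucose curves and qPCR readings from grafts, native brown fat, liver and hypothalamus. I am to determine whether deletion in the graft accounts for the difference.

The hosts are wild type, so only cells that came with the graft carry either Cre or the floxed gene. That settles how widely I need to search.

Had we dosed the donors and studied their glucose tolerance, every organ would have carried both components. There is limited evidence that Ucp1-CreERT2 recombines in a small share of choroid plexus cells, which a hypothalamus sample would miss. In that design I would map a fluorescent reporter cross before selecting tissues and mention the plexus in the report. These hosts have nothing in their choroid plexus to recombine, so I can proceed with the standard analysis.

First, I will verify the donor genotypes and check that both host groups were matched for age, sex, housing and tamoxifen schedule.

Second, I will compare graft weights and histology. I need to know whether the tissue survived equally well, since loss of the graft would change how I describe the enzyme's role.

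Third, I will confirm that the qPCR assay targets the deleted exon. I will subtract the reference Ct from the target Ct for each graft, subtract the control group's mean difference, and calculate relative expression as 2^(−ΔΔCt). Some transcript should remain because grafts also contain vessels and stromal cells.

Fourth, I will analyze native brown fat, liver and hypothalamus in the same way. Any real change there would be a secondary response, since the host gene has no loxP sites.

Finally, I will compare the areas under the glucose curves, using one value per host and accounting for any shared donors.

If the grafts are healthy, their transcript is depleted and the glucose difference holds, I will write that deleting the enzyme in transplanted brown fat worsened glucose tolerance relative to control grafts. No additional cross is needed to locate the deletion.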